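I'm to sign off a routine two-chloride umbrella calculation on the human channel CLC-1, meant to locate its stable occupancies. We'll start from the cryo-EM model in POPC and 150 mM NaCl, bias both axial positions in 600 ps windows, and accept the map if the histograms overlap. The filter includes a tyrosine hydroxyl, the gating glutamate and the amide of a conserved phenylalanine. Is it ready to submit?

Our acceptance test examines only the coordinates we push on. Yet the filter includes a backbone group whose orientation may depend on the side chain attached to it. Wherever a sluggish coordinate is coupled to the measured one, neighbouring windows can overlap nicely while describing different structures. Joining them produces a surface that isn't at equilibrium.

The phenylalanine is my candidate. Its counterpart in bacterial CLC-ec1, Phe357, can make a stable two-ion state vanish when χ1 is left free in windows about this long. We might likewise report that CLC-1 holds just one ion there. I don't know that it behaves the same way, but an experimental starting model is no assurance, since moving the ions may change the preferred rotamer.

It isn't ready, then, because a ring that never meets the ions may still set their map through its amide. I'll run pilot windows across the occupancies and plot every lining residue's torsions. Those that flip many times per window can stay free. For any that flip rarely or stick in different wells at different occupancies, I'll request one restrained map per rotamer, analysed separately. I'll also add torsional profiles at each fixed occupancy, in 10° steps at 20 kcal/mol/rad², launched from each rotamer, and treat disagreement between launches as incomplete convergence.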